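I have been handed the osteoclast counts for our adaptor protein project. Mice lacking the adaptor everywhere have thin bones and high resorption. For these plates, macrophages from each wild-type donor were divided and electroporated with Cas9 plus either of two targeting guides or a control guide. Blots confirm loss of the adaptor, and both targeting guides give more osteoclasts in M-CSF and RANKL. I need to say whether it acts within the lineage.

My first question is where these cells were when they lost the gene. Had they come from the global knockout, they would have matured under abnormal stromal and hormonal signals. Such marrow can keep making extra osteoclasts in defined medium even if the gene does nothing in the precursors, and I could not call that result intrinsic.

But the donors were wild type. Every edited culture has a control from the same normal animal, and the two became different only at electroporation. There was no mutant environment for either to remember. The knockout mice prompted the question and supplied none of the cells.

So the ordinary analysis will do. I will average replicate wells within each donor, subtract the control count from the count for each targeting guide, and report the mean paired differences with confidence intervals. Agreement between guides makes an off-target explanation unlikely, and the blots are already done.

If the intervals support the increase, I will write that the adaptor acts within the lineage to limit differentiation in culture.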